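A marker is only known to be specific among the things that were surveyed. In new surroundings it may select others, which then pass for the intended target.

Consider QUMA-1, a dye that picks out four-stranded RNA in human cells. In fixed malaria parasites, much of its glow comes from DNA, so total brightness overstates the RNA. Digesting DNA and RNA on separate slides tests where the signal originates.

Similarly, fruit fly lines sold as salivary gland drivers can kill every larva when coupled to a cell-death gene. Larvae can survive without the glands on soft food, so the lines probably act in vital organs as well.

**Worked case**

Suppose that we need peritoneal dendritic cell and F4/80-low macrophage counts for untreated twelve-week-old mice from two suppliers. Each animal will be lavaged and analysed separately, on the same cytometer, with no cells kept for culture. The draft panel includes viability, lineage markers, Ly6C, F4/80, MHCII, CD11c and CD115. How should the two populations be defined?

The convenient definition would hang on CD115 alone, inviting the same confusion between carrying a label and being the target. CD115 stands where the dye and drivers stood, and dendritic cells supply the unintended signal. Macrophages would be overcounted at their expense.

As with the dye, we need an independent test, although only knowledge of this tissue tells us which. Resting F4/80-low MHCII+ cells with both CD115 and CD11c include macrophages and apparent conventional dendritic cells. Intracellular RELMα distinguishes them, while CD64 and CD206 leave them unresolved.

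Stain surface markers cold, fix, permeabilise and stain RELMα, using an identically processed fluorescence-minus-one control. Measure the double-positive count, D, and its RELMα+ fraction, p, in every mouse. Add pD to the CD115+ CD11c− macrophages, and add (1 − p)D to the CD115− CD11c+ dendritic cells.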